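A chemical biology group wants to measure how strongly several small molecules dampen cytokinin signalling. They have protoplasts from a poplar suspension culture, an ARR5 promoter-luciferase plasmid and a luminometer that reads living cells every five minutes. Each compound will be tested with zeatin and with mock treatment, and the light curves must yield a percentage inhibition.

Write the post-treatment area under a mock curve as B, the basal light. With zeatin, the area is B + S, so S = AUC(zeatin) − AUC(mock). A compound that removes a fraction f of the response lowers the total by fS. This loss is detectable only if it exceeds replicate scatter, which tends to grow with B. We therefore need small B and large S.

Luciferase is made without added hormone, so B rises as transfected cells wait, and by morning it can mask most induction. Hence, add 200 µM D-luciferin and start reading about six hours after transfection. Give 1 µM trans-zeatin or mock at hour seven and integrate for ten hours.

S depends on B-type response regulators activating the promoter. When these are limiting, S can be under a tenth of B, so even complete inhibition barely shows. Hence, co-transfect about 1 µg ARR2 plasmid with 3 µg reporter per 200,000 cells.

With ARR2 in both groups, percentage inhibition is 100 × [1 − S(compound)/S(vehicle)].

These settings derive from one Arabidopsis culture. For poplar, vary starting time and ARR2 dose to maximise S relative to scatter.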